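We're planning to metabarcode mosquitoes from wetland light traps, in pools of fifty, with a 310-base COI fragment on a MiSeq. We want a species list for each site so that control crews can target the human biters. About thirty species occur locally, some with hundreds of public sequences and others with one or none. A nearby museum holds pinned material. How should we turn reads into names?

Whichever classifier you choose, it will borrow its answers from a collection labelled by other people, with very uneven coverage. Software treats those labels as true. Where the correct name is well represented, a bad entry shows up as a conflict. Where it is absent, the bad entry wins unopposed, with top confidence.

Your exposed species are thus the scarcely sequenced ones. If one was deposited as a familiar biter, you would map that biter at the wrong sites and send crews there. I don't know that your mosquitoes have such a record, but ticks provide a reason to look. JN248424.2 is a whole mitogenome labelled Ixodes ricinus, and its 16S region is nonetheless a 100% match to I. acuminatus.

Build a local database, and make even full-length records earn their place. Start from the thirty species and their synonyms, gather several independent sequences each, and fill gaps from identified museum or fresh vouchers. Trim everything to your 310 bases and make a bootstrapped maximum-likelihood tree. Quarantine entries that land in another species or far from their own, remembering that some may be real lineages. Set thresholds from the verified records, reporting inseparable species as groups. Finally, run known mosquitoes that aren't in the database, which should come back correctly named.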